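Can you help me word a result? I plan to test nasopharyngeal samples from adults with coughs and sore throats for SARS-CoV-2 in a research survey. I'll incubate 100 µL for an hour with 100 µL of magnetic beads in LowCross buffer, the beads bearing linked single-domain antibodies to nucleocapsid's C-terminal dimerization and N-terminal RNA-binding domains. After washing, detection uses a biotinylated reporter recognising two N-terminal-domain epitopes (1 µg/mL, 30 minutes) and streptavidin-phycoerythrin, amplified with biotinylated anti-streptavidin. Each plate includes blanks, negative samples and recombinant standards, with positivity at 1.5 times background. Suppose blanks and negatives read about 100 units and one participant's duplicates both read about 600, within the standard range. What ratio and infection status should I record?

Record a signal-to-background ratio of about 6.0 and a positive result for SARS-CoV-2 nucleocapsid antigen, consistent with current infection.

The ratio is 600 divided by 100. Your cutoff corresponds to 150 units, so this sample reads four times the threshold. The duplicates agree, the signal is within the standard range, and the negative samples match the blanks, so ordinary nasopharyngeal material isn't raising the background.

In people with coughs and sore throats, it is natural to wonder about seasonal coronaviruses. To give this signal, their nucleocapsid would have to be both held by the capture antibodies and recognised by the reporter, and stay bound through washing. The nucleocapsids of 229E, NL63, OC43 and HKU1 share only roughly a quarter to a third of their sequence with that of SARS-CoV-2, making it very unlikely that the separate epitopes needed are all preserved. Amplification boosts the signal from bound reporter but doesn't broaden what the antibodies recognise. The original SARS virus is similar enough to cross-react, but it isn't circulating in people.

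For the survey record, you could write: "The sample was positive for SARS-CoV-2 nucleocapsid antigen by a research bead-based immunoassay (duplicate mean approximately 600 units; signal-to-background ratio 6.0; positivity threshold 1.5), consistent with current SARS-CoV-2 infection."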